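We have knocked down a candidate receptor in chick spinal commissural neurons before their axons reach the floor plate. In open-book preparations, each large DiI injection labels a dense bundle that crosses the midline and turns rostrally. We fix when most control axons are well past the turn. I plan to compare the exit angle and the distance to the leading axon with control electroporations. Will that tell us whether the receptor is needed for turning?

Those measurements could miss a real requirement. If many axons halt at the floor plate exit and the others turn properly, the successful ones will supply a normal angle and a normal leading edge. Look for a bundle that becomes thinner after turning.

Set the exit landmark, edge criteria and rostral search distance on control preparations, then hide the group labels. Divide each bundle's greatest width after the turn by its width at the turn, taking both at right angles to the fibers. Do this for all good fills, however far their leaders travel. A bundle that arrives but sends nothing onward scores zero. List those that never arrive separately. Average within embryos and compare with controls.

A lower ratio with growth cones gathered at the exit supports partial stalling. Examine the raw widths too, because fanning at the exit can mimic it and fanning afterward can mask it. Score caudal turns separately.

The ratio is only a rough guide to axon passage, and its evidence comes from the frog optic tract. First verify that your control bundles stay compact and give a reproducible baseline.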